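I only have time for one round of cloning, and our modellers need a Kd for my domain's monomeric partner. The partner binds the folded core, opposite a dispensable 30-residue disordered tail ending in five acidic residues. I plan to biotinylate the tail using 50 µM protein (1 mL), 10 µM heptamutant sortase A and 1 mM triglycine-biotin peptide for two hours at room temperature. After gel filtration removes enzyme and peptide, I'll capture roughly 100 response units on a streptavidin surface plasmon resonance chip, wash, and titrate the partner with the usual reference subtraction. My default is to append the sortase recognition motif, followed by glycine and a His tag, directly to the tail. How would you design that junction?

My first question is whether sortase can reach the motif. A spacer helps when LPETG sits against a folded surface, but here 30 disordered residues already provide one.

The five acidic residues are next. They lie outside the recognition sequence, and the heptamutant is calcium-independent, so competition for calcium is irrelevant. Their charge might still slow the reaction, so I need to know how much yield matters. I start with 50 nmol of protein. A capture of 100 response units is about 0.1 ng per square millimetre, or roughly 5 to 10 fmol for a 10 to 20 kDa domain on that area. Even 1% labelling gives 500 pmol, enough for 50 mL of a 10 nM capture solution. Poor conversion would still be ample.

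Would a mostly unlabelled preparation bias the Kd? Unreacted, hydrolysed or cyclised protein has no biotin and should wash away. The fit uses the concentration of the injected partner, so the labelled fraction never enters it. Free biotin peptide could compete for streptavidin, and residual sortase could remove the label, but gel filtration takes out both.

I also need the tethered domain to bind as the free one does. The junction is at the end of a long, dispensable tail opposite the binding site, so extra linker would offer no useful clearance. The acidic residues already belong to the protein. A monomeric partner removes avidity, and the low surface density limits crowding and rebinding.

None of this gives me a reason to redesign. I would clone the default, domain–tail–LPETG–G–His6, with the motif directly after the acidic residues, and label and capture as planned.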